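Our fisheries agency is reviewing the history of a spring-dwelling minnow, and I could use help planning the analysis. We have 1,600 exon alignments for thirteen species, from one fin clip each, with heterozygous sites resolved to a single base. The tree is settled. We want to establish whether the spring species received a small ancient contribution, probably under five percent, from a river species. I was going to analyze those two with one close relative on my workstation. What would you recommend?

Start a run with all thirteen species before anything else, so you can see whether your answer survives changes in species and model. With one sequence per species, decisive bpp support for a few percent of introgression can appear or vanish under either change. Matching triplets are no safeguard, nor are simulations from a model that leaves out the other fish.

1. Fix the tree and split the exons into two random halves, which lowers the cost and gives replication. Time a pilot, and expect days per run.

2. Find the major gene flow elsewhere, including between ancestral lineages and between sisters, which triplet summary tests cannot detect. Fit each candidate in both directions, setting `thetamodel = linked-msci` to keep population size unchanged across the event. When an introgression time presses against a divergence time, try the adjoining branch and then both placements at once.

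3. In the meantime, test the river and spring pair with different third species, and in groups of about five that include participants in those major events.

4. Analyze those groups and the full thirteen twice, once with the major events and once without.

5. Give the introgression probability φ a uniform prior. For each direction, calculate the Bayes factor B ≈ Prior(φ<ε)/Posterior(φ<ε) at ε=0.01, and check ε=0.001. Values over 100 support the event, while values of 0.01 or less reject it.

6. Lay out φ, its interval and B for every species set, model and half. Tell the agency that introgression occurred only if support persists, including with all species.

If verdicts conflict, report the matter as unresolved, since neither large nor small sets are proven right. The sensitivity is only sparsely documented, and its suspected causes are chimeric consensus sequences and poorly estimated population sizes, so examine both minnows' θ intervals. Seek phased data from more fish, particularly the spring species, as a plausible but untested remedy.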